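Prototype fitting is meant to locate the places in a picture that pull on people's memory of a dot. The analyst chooses beforehand how many there are. If that number is too small, separate regions collapse together and the fitted locations are misplaced.

Gaussian process fitting draws a smooth energy curve through simulation results. If its noise allowance is set too low, it makes the curve needlessly jagged to explain the leftovers. Both methods bend an estimate to protect an assumption.

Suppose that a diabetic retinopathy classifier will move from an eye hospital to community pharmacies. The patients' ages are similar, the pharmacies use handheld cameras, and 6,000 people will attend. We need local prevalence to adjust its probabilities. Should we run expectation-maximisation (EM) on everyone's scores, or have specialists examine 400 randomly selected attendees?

The first option also decides something in advance, so its output must carry any error in that decision.

| Method | Imposed | Left to compensate |
|---|---|---|
| Prototypes | Number of regions | Locations |
| Energy curve | Noise | Smoothness |
| EM | Hospital scores within each class | Prevalence |

If handheld images make healthy eyes look diseased, suspect an overestimate and excess referrals. Milder community disease could cause an underestimate. More scores would cure neither. In dengue, EM commonly runs high, and averaging predictions, despite less typical bias, is also unreliable.

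Choose the examinations. Unlike the noise setting, this assumption can't be safely relaxed with the data already in hand, so prevalence must come from confirmed local diagnoses. Select the 400 without regard to score, which gives about ±5 percentage points, and add logit(confirmed prevalence) − logit(training prevalence) to each prediction's logit.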